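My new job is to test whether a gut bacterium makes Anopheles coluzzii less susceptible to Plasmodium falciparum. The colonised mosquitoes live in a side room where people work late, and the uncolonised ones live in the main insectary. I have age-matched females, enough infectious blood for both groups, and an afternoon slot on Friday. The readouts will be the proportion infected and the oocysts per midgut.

Ordinarily I would feed both groups together and retain engorged females, but that leaves lighting uncontrolled. Darkness from a few hours before feeding until morning increases both my readouts, even with similar blood intake. Those late lights could pass for bacterial protection.

I will therefore house both groups in each room, separately contained, and give everyone three dark hours beforehand, foil during the meal, and about 18 hours in lightproof boxes. The evidence covers just one colony and parasite strain, so I will also compare some lit and dark uncolonised cups.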